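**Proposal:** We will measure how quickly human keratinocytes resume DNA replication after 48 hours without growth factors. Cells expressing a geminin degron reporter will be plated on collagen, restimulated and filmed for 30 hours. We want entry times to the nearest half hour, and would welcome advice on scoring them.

**Review:** The customary score, reporter onset, was validated in a different kind of culture, one that never stopped dividing. Such standards silently assume the properties of their source. A moisture percentage that suits earthworms in artificial soil, for instance, can leave natural soils too dry, because fine pores grip the water.

Here the assumed property is that replication accompanies onset. In starved and released MCF10A cells, it becomes detectable roughly an hour later. If keratinocytes behave similarly, which is only a suspicion, your times would be early by twice your tolerance.

Please score entry as onset plus a delay measured in your own released cells. End a pilot movie with a 10–15 minute EdU pulse, fix immediately, and sort cells into 20-minute bins since onset. Take the point where median EdU rises lastingly above G1 levels. Include cycling wells, where the delay should be close to zero.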